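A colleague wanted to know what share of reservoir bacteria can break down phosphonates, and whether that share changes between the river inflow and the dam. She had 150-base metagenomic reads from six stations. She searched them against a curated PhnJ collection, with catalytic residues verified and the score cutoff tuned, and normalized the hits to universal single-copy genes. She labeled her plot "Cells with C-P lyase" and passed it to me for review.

This plot could overstate prevalence roughly tenfold and even slope the wrong way. Curation validates the references, but a short read from a protein with another function may still match them. That explanation for inflated counts is likely, though unproven.

I would ask her to search phnI and phnM too, after confirming that they accompany phnJ in reference genomes. For each gene, she should divide hits by gene length and mean copies per carrier, remembering that phnM can have extras. Dividing that by the mean hits per length of her single-copy genes gives prevalence.

The three estimates should match at every station, within counting error and the scatter among single-copy genes. Their best hits should also name the same lineages. If a lineage is plentiful for one subunit and missing for another, she should recalculate using only lineages that all three support.

An inflow-to-dam trend is reportable only if every gene shows it, since two can share the same background. Should they still disagree, she should present all three and provisionally favor the lower, taxonomically plausible values.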